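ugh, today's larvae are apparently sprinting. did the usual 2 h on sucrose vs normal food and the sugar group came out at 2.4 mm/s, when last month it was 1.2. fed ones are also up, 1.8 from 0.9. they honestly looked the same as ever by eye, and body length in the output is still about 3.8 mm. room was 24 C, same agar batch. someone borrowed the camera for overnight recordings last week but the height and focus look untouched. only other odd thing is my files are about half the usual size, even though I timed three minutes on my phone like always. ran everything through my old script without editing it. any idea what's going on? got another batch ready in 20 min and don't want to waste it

My bet is that the camera was left at half its usual frame rate after the overnight recordings, while your script still assumes the old one. At 15 fps instead of 30, say, larvae move twice as far between frames, so every speed doubles and the files halve. The unchanged body length says your spatial calibration is fine.

Check the frame counts for one of today's videos and one from last month. Three minutes should give 5,400 frames at 30 fps or 2,700 at 15. Divide the count by the 180 seconds you timed to get the real rate, since file headers can be wrong.

If it has halved, restore the old rate in the capture software and turn off any time-lapse or frame-skipping option. Look at exposure too, because a long or automatic exposure can hold the rate below what you ask for. If you shorten it, you may need more gain or light. Then record a timed ten-second clip with a ruler in view and confirm the count. That should all fit in your 20 minutes.

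If the counts match after all, time a larva over a few body lengths and compare that with the script's output, then check what frame rate the script is reading from the file. Either way, film the next batch on schedule so the treatment stays at two hours. With raw videos and true durations, you can correct the timing afterwards.

Today's data should be fine too. Rerun them with the real frame rate, and if it was exactly half you'll get about 1.2 and 0.9 mm/s, just like last month. Adjust any smoothing or pause thresholds defined in frames, and drop every other frame from the older videos before pooling, since sampling rate slightly affects path length.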